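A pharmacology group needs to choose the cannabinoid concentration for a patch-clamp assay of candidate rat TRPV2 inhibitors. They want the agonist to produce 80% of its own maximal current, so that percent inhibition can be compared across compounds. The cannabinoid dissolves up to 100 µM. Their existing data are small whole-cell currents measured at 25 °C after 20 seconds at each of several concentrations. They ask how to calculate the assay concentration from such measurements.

Begin with the steady-state relation I(c) = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Setting I/Imax to 0.8 gives EC80 = EC50 × 4^(1/h). Errors in either fitted parameter therefore pass into the assay.

A recording approaches I(c) gradually. In a simple illustrative model, the reading at time t is I(c) × [1 − exp(−t/τ)], where τ is the response time constant. Reaching 95% takes about 3τ. If τ is minutes, a 20-second reading captures only a fraction, and that fraction varies with concentration, so normalization cannot remove it. A current that is still growing would also mask inhibition.

The experiment must therefore make I(c) large and τ short. Solubility rules out more agonist. Prior heat activation enlarges the response but can leave it too slow at 25 °C, so the subsequent recording must also be warm.

1. Use one cell per coverslip and calcium-free solutions, with 5 mM external and 10 mM internal EGTA.
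2. Break in at 25 °C and clamp at −70 mV. With no agonist present, heat once at 5 °C/s to about 60 °C, confirming steep activation near 55 °C.
3. Cool to 42 °C and remain there.
4. From 0 mV, deliver ramps spanning −100 to +100 mV at 0.4 V/s each second until the baseline is stable.
5. Take 10, 30, 60 and 100 µM to their plateaus in turn, adding points where the response changes fastest.
6. Subtract the primed baseline and fit the two end voltages separately. Heat vehicle and untransfected controls in the same way to expose drift and leak.
7. Calculate EC80 at the assay voltage. If the curve still climbs steeply at 100 µM, the value is unresolved.

The result holds only for primed channels at 42 °C, so test the inhibitors under those conditions. That temperature is a working choice with limited support, so first confirm that the calculated concentration gives a stable current near 80% of the maximum.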